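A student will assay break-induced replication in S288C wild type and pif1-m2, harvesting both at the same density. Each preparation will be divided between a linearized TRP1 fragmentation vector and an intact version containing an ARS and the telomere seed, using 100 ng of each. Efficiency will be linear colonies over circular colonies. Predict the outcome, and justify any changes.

Model answer: Unequal competence is already allowed for, because both DNAs enter the same preparation.

The weak point is the assumption that the standard responds only to the variation being corrected. If the experimental variable depresses it further, the quotient is too high. Thus phosphorus causes chlorine to be overestimated in mass spectrometry, by depleting the lead-containing reference ions more than the chlorine signal.

Here the circle is the standard and the mutation is the variable. Scarce circle colonies would disguise the repair defect, and none would make efficiency undefined.

Few or none should be expected. Although it requires no repair, a seed-bearing circle can fail to transform pif1-m2, probably because its telomeric repeats impede establishment or maintenance. The student should use 100 ng of a TRP1 CEN/ARS plasmid lacking them, and inspect raw counts before dividing. Wild type needs the same control, since changing plasmids changes the normalised values.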